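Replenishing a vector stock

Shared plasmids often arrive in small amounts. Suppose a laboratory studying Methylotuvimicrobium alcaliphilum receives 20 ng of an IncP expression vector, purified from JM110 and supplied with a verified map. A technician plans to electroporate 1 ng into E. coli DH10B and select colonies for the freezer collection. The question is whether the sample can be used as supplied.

It can. DNA from hosts lacking Dcm methylation, including JM110, is a concern when the cells being pulsed are M. alcaliphilum, where it may give no colonies. The recipient here is DH10B, which readily accepts unmethylated plasmids. Electroporate under the usual E. coli conditions, allow about an hour of recovery in SOC at 37 °C, and plate on the appropriate antibiotic beside a no-DNA control. Verify a clone and freeze it. Plasmid later purified from that clone will carry both Dam and Dcm methylation, as recommended for the methanotroph.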